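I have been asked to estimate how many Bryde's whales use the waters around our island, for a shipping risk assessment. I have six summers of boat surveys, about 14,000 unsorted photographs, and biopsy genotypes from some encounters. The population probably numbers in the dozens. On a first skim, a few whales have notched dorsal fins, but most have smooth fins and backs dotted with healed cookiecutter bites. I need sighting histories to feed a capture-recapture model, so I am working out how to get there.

Ordinarily I would begin by cutting everything except close, side-on pictures of the whole fin. But that rule protects fin outlines from foreshortening, and most of these outlines tell me little. Healed bites are hollows, which can show better at a slant, probably through shading. If I drop those frames, I may enter one whale as two and overestimate the population.

So I will keep anything with readable fin or body detail, whatever the angle or range, fin or no fin. Clear pictures of unmarked whales stay too. I will sort by surfacing, then animal, and pick the best frame of each body region for each side and angle.

Body marks get graded on focus (1 excellent, 4 moderate, 9 poor) plus contrast (1 ideal, 3 reasonable, 9 poor). Sums of 2–4 are excellent, 5–7 good, 10 fair, and 12 upward poor.

Fins get their own column, adding angle (1 perpendicular, 2 slight, 9 oblique) and visibility (1 complete, 8 obstructed). There, 4–6 is excellent, 7–9 good, 10–11 fair, and 12 upward poor. A perfect oblique shot already totals 12, so this column must never eliminate scar pictures.

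I will log view, mark type, body location, and scar count in a searchable table. Each match needs a second examiner's agreement, at least one conspicuous feature, and multiple body marks if the fin is plain.

The oblique benefit is only a qualitative observation, so I should follow known scars through surfacings to see where they become unreadable, and match a subset with and without angled frames. The genotypes can expose duplicate identities. Scars can last years, but loss rates are unknown, so I will check persistence on the notched animals.

Only then will I draw a separate subset for the model, using uniform quality criteria independent of how well marked each whale is. Otherwise heavily scarred animals would qualify more often and bias my estimate.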